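Five days in 3% serum can leave a colorectal cancer line almost unable to form colonies in soft agar, even though the agar contains a full 10%. I can find no explanation for this lingering effect.

My yeast reading has something similar. The ADH2 promoter drives strong expression in ethanol-grown cells, but is weak in cells that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited. In both, the route into a condition affects performance there.

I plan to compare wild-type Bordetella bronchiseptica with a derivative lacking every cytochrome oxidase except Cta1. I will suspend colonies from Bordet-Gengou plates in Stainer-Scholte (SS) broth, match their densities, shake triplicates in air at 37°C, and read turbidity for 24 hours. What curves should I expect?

My measurement also begins right after a switch of medium, and matching densities won't reset whatever physiology the cells bring along. The plate is my low serum or glucose phase, and the broth is my soft agar or ethanol phase. That only makes me suspicious. The actual prediction rests on an unexplained peculiarity of this mutant: its curve should stay flat while wild type climbs, falsely suggesting that Cta1 cannot sustain growth.

Taken from SS agar, the same mutant grows in broth at about the wild-type rate. So I'll restreak both strains once on supplemented SS agar, raise three single-colony starters apiece, and dilute to an OD600 of 0.1. By that route I expect both to reach stationary phase in 12 to 18 hours.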